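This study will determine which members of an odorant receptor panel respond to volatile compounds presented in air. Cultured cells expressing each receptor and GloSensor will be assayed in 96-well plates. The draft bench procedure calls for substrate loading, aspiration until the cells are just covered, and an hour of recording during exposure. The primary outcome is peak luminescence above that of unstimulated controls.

Leaving the cells just covered risks classifying working receptors as inactive. Although shallow medium should speed odorant arrival, it reduces the response, by roughly threefold at 20 µL relative to 50 µL. We will therefore amend the procedure to retain 50 µL in all wells, including controls. Only wells at that volume will enter the primary comparison, and deviations will be repeated. Because this starting value rests on limited evidence, a pilot will compare background-subtracted peaks at 10 µL intervals around it. Any revised volume will apply to the whole panel.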